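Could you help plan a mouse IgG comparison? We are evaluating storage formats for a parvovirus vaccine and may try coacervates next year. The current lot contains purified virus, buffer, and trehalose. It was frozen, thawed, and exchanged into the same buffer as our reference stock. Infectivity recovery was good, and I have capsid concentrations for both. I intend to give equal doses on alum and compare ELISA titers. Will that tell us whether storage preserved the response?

Yes, that design will answer it. Lower IgG is the expectation when virus comes out of poly(lysine)/poly(glutamate) coacervates and goes onto alum with leftover polypeptides, which may mask epitopes or compete for the adjuvant. Your lot has only been stored in buffer and trehalose, and it now shares the reference's vehicle. You have no reason to predict that deficit or to add polymer controls.

1. Decide beforehand on the lowest acceptable ratio of stored to reference titers. Choose group sizes from that margin and the animal-to-animal variation in your earlier log titers.

2. Prepare both vaccines at the same capsid dose, using the same alum lot, alum amount, mixing time, and injection volume. Dose by capsid because noninfectious particles also contribute antigen.

3. Randomize mice of matched age and sex to stored or reference vaccine, spreading treatments across cages. Include a small group given buffer and alum to establish background.

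4. Collect baseline sera, then immunize and bleed all groups on the same approved schedule.

5. Run coded sera in serial dilutions on plates coated with native reference antigen. Balance groups across plates, include a common control serum, and apply one endpoint rule throughout.

6. Take the log10 titer for each mouse. Subtract the reference group's mean from the stored group's mean and calculate a confidence interval for that difference. Raise ten to the difference and to each limit to obtain the geometric mean titer ratio and its interval.

7. Conclude that the response is preserved if the lower limit exceeds your margin. An interval spanning the margin is inconclusive, even when the groups do not differ significantly.

Report infectivity alongside this as a separate quality measure, and base your conclusion about immunogenicity on the antibody result.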